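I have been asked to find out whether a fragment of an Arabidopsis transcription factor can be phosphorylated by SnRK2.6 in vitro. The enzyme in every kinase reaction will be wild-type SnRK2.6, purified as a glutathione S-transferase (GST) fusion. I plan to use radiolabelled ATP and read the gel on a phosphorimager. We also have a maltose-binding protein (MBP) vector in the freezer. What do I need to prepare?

I should use the GST fusion alone and run the ordinary assay.

A second fusion earns its place when someone is judging a kinase residue from a mutant. The activation-loop mutant SnRK2.6 Y182F can look active with MBP and nearly dead with GST, although the tag itself may not be the reason. For a mutant like that, I would assume impairment, compare both fusions beside wild type, and require plant rescue before calling the residue dispensable. My only enzyme is wild type, which works as either fusion. It is simply there to transfer phosphate, so recloning it would add work without changing my decision.

The job takes five steps.

1. I will check the purity and concentration of both proteins on a stained gel. I also need them to separate clearly, because the kinase labels itself and could obscure the fragment.
2. I will mix kinase and fragment in a buffer containing magnesium, start the reaction with labelled ATP, and stop portions in SDS sample buffer at 0, 10, 20 and 40 minutes.
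3. Alongside, I will run fragment without kinase to catch contaminating activity, kinase without fragment to identify its own bands, and a known substrate to show that this batch works. If the fragment carries a tag, I will also offer that tag alone as a substrate.
4. I will resolve the samples, stain to confirm loading, and take an exposure that does not saturate.
5. I will repeat the experiment, looking for a band at the fragment's position that grows with time and requires both proteins.

Such a band will let me report that the fragment is an in vitro substrate of GST-tagged SnRK2.6. The MBP vector can stay in the freezer, and I will start the GST preparation.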